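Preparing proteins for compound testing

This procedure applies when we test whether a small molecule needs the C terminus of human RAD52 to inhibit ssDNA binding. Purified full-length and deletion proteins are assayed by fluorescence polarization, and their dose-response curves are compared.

1. Profile every batch by high-resolution cation exchange, because open and closed rings look identical by SDS-PAGE, intact mass and CD. Labs get differing results, sometimes only closed rings.
2. Identify peaks by electron microscopy. Open rings elute earlier, but deletions shift elution.
3. Test compounds against matching forms, ideally open, at equal ring concentrations. C-terminal deletions can enrich closed rings, which lack RPA stimulation and whose roughly tenfold weaker ssDNA binding could distort apparent potency.
4. Attribute effects to the deleted residues only after matching, since composition alone can shift curves.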